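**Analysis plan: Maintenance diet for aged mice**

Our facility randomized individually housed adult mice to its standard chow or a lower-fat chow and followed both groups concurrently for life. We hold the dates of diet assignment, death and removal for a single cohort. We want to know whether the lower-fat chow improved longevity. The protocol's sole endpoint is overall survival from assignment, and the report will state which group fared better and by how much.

A hasty report could mistake longer survival for slower aging. That claim involves dividing the benefit between Gompertz slope and baseline hazard, a division that can shift sharply between cohorts despite tight intervals and so needs independent replication.

Our only endpoint is overall survival, so no such division enters the result. We will use the ordinary analysis, plotting Kaplan–Meier curves from assignment, fitting `coxph(Surv(t, event) ~ diet, data = d)`, and checking proportional hazards. The hazard ratio and its 95% interval will answer the question for this cohort.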